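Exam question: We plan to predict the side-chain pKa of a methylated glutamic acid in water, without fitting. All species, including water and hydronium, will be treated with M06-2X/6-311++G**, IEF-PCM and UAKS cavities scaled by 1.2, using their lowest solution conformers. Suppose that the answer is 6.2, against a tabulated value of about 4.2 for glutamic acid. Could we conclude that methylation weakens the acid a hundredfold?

Model answer: The standard worry with anions is a lack of diffuse functions, but this basis includes them.

The weak point is that a calculated value is being compared with a measured one, so any bias in the model is counted as chemistry. Models that partition a molecule from its medium are open to such bias, since some charge ends up on the wrong side of the partition, and the amount changes on ionisation.

Here a zwitterion becomes an anion, and both have appreciable density outside the cavity. With these settings IEF-PCM can overestimate amino acid pKa values by about two units, probably because of its treatment of that density. The whole apparent effect of the methyl group could thus be an artefact, and the conclusion does not follow.

The unfitted prediction should be made with D-PCM and explicit escaped-charge compensation, which cuts overall error by about 0.5–1 unit. Changing to D-PCM alone does not achieve this. In Gaussian 09, use `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` with `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4` throughout, and do not enlarge the basis. Side-chain errors can still approach three units, so put glutamic acid itself through the same compensated calculation, and estimate the methyl group's effect from the difference between the two computed values.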